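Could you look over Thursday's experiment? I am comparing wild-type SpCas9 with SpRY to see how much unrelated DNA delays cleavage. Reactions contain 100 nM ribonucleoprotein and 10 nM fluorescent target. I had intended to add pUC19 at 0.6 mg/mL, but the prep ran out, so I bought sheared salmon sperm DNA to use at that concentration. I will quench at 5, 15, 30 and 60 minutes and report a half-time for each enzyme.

The replacement needs its own titration. At that dose, sheared genomic DNA can inhibit much more strongly than plasmid. Expect SpRY to stay at baseline and wild-type to rise quickly, then level off with perhaps a fifth of the target cut. Its half-time could look much as it would in plasmid, concealing the lost product.

1. Estimate active enzyme from the endpoint of an equimolar enzyme and target reaction. Only about half may be active.
2. Test both enzymes at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL salmon DNA. If you return to pUC19, give it a separate series.
3. Mix target with competitor before adding ribonucleoprotein. Sample from seconds to two hours, since five minutes could miss the rise.
4. Fit the fraction of total target cleaved to Y = A_fast(1 − exp(−k_fast·t)) + A_slow(1 − exp(−k_slow·t)), dropping the second term if it is poorly defined. Leave amplitudes free and report them with the rates.

Compare the enzymes at a dose where both yield measurable product. Record any flat curve as a detection limit and move to a lower dose.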